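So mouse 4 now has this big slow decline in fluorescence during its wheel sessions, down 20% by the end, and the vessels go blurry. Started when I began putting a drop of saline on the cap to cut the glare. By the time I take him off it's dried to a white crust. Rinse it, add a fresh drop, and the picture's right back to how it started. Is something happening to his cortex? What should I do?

His cortex is almost certainly fine. The saline is drying into a salt film that scatters light, which dims the image and blurs the vessels. Neither tissue damage nor bleaching would reverse with a rinse.

Wash off the salt with sterile water, blot gently, and go back to imaging the cap dry. If the glare comes from a rough surface, add a thin coat of clear nail polish or optical adhesive to the dry, intact cap and let it cure fully before imaging. If you prefer it wet, put a coverslip over the drop and seal the edge with Kwik-Sil so it can't evaporate. Strong glare in a fluorescence image can also mean excitation light is leaking through, so check the emission filter if it persists.

The next session should hold about as steady as his earlier ones. Flag the saline sessions and leave them out of amplitude comparisons, since detrending won't undo the blur.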